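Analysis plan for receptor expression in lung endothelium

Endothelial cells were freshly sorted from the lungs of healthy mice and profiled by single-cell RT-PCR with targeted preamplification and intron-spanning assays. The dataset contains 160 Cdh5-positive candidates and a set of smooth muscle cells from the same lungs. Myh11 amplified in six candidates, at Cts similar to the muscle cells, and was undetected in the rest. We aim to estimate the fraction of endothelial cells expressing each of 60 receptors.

We will use standard presence-based lineage exclusion. That rule fails when a foreign transcript appears faintly in nearly all target cells, as limited evidence suggests Myh11 can in endothelium from the muscle-rich aorta. There it can remove the entire population, and a cutoff set against real smooth muscle is needed. Our lung candidates have no such background. Almost all are Myh11-negative, and the six exceptions are at muscle strength, as expected of contaminants or doublets.

We will therefore include visually confirmed single cells expressing Gapdh, Hprt and Cdh5, and exclude any with detectable Myh11 or Ptprc. Gpr116 and Eltd1 will provide a separate check of endothelial identity. Expression will be reported as 2^(24 − Ct), with zero assigned to undetected reactions.

Exclusions will be tabulated by marker. Losing up to about a fifth of sorted cells to lineage filtering would be unremarkable, whereas a rule removing most would be investigated. For each receptor, we will then report the proportion of retained cells with detectable expression, overall and by mouse.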